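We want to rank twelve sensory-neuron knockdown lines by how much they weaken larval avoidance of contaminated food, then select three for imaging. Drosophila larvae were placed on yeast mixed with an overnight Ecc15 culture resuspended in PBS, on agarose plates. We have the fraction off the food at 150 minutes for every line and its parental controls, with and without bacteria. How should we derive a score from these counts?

Repeat the assay on LB agar, resting each patch there for 30 minutes before adding larvae, and only then rank the lines.

Overnight bacteria are in stationary phase. They apparently must resume metabolism to become repellent, and yeast paste alone is insufficient, so departure depends on nutrients in the plate.

Define avoidance as A = fraction off contaminated food − fraction off clean food. A line's impairment is then 1 − A(line)/A(parent). On agarose even parental larvae stay, so the denominator approaches zero and you rank noise. Confirm strong parental departure on LB before dividing.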